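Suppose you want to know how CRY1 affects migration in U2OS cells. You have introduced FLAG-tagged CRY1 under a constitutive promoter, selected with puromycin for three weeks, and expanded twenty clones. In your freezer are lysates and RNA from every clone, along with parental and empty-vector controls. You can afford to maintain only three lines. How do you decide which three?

Most of you would keep the clones with the most CRY1, and you might throw away your best lines that way. CRY1 inhibits CLOCK-BMAL1, which drives both the cell's own CRY1 gene and the genes for the PER proteins that shield CRY1 from degradation. A working clone can therefore carry ten times the message, repress its targets harder, and still hold less total CRY1 than its parent. Never demand extra protein, even on a first pass.

Start with a FLAG blot, and advance anything with a full-length band, however faint. Then measure DBP mRNA in all those clones, and rank them by reproducible repression beyond the scatter of your controls. For support, look for a weaker endogenous CRY1 band, less PER1 and PER2, and more BMAL1. Take your top three without looking at migration.

The evidence for the protein drop is limited, and faster degradation is only a proposed explanation. Add up the tagged and endogenous bands on an anti-CRY1 blot to see what your cells do, but accept a sum in either direction.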